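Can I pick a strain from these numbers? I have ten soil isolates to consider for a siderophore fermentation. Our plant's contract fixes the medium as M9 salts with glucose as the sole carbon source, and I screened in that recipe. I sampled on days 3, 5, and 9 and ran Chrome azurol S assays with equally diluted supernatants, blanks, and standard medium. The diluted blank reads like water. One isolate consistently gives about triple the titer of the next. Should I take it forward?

These readings arise as cells secrete chelators that pull iron from the dye, in amounts that depend on what the cells are fed. That causes trouble when you want each strain's general potential, because glucose or succinate alone can conceal a strong producer. You would then screen on both.

Your plant, however, must use the very medium you tested. An isolate that excels only on succinate would be no use there, and your blank shows that dilution has handled phosphate interference. Rank the titers as they stand and take your leader forward.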